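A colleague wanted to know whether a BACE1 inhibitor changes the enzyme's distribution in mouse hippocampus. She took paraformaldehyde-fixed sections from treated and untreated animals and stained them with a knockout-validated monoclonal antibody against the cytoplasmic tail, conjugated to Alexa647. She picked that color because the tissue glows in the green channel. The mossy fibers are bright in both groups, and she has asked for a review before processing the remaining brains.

The dye here is attached to an antibody, and the inhibitor given to the mice is unlabeled. Alexa647 is a sensible choice, and she should keep it.

Dye identity becomes a serious binding concern when the fluorophore is joined to a small inhibitor. The two are then similar in size, so the dye acts as part of the ligand even on a solvent-exposed linker. In that setting Alexa647 can weaken binding enough for fixed tissue to stay dark, and a rhodamine such as Alexa488 is a reasonable first attempt. An antibody is over a hundred times heavier than the dye and ordinarily tolerates moderate labeling. Hers also recognizes the cytoplasmic tail, across the membrane from the site the drug occupies. She can therefore choose her color by tissue background.

The remaining work is ordinary immunofluorescence.

1. Keep fixation time, section thickness and anatomical level consistent across animals.
2. Block and permeabilize as in the validated protocol, so that the antibody reaches its epitope.
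3. Titrate the conjugate on spare sections, then stain both groups together with the same lot, dilution and washes.
4. Include an unstained section to measure far-red background. Add a knockout section, if available, to confirm specificity in her hands.
5. Acquire all images with identical settings, making sure that the mossy fibers do not saturate the detector.
6. Outline regions without knowing the treatment, subtract background, and compare the groups with each animal counted as one replicate.

She should describe the signal as BACE1 protein, since this antibody does not report whether the enzyme is active or inhibited. There is no reason to commission a rhodamine version or measure the conjugate's inhibitory potency. Moving to Alexa488 would only put a working stain into the channel where her tissue has troublesome background.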